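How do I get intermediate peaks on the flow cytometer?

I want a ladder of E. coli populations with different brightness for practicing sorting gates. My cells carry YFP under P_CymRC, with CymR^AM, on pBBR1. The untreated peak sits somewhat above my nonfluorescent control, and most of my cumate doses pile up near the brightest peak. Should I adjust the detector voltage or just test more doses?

The detail that stands out is CymR^AM on pBBR1. Its two substitutions, S110G and A171V, lift the off state and squeeze the response into lower doses, whichever instrument reads it. Check that your bright peak is on scale, but neither voltage nor extra doses will restore repression.

Mutate residue 110 back to serine and residue 171 back to alanine. Leave P_CymRC and the rest of the codon-optimized cassette alone. This version, CymR^GV, should be tighter than both your plasmid and the canonical cumate circuit.

Run all three on the same backbone, using solvent alone and a series from a few micromolar to about 200 µM cumate. Go higher if brightness is still climbing. With gates and voltage fixed, subtract the nonfluorescent control's median from each sample's median. Compare the floor, ceiling and graded span separately, and inspect the histograms before choosing your ladder.

The ranking may shift with copy number or repressor abundance. If you need a truly off population, follow up with a western blot and an enzymatic reporter, since fluorescence can miss leak.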